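Can more of the active ingredient give less of its effect? With the crosslinker 1,3-diaminopropane it can. Beyond roughly matched proportions, adding more lowers a polymer's softening temperature, probably because linkers loop back on themselves instead of bridging chains.

Heat can do it too. Fly gland nuclei carrying a heat-controlled replication switch start together after 35 °C, but straggle after 37 °C, probably because transcription restarts unevenly. These cases share a peaked response, though their mechanisms differ.

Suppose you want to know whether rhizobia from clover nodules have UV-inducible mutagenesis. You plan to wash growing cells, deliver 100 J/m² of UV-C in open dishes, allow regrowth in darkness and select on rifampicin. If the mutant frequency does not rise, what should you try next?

Notice that only one strong input is tried. Wherever an input also drives a harmful side process, failure may mean that the optimum has been passed.

| Part | Polymer | Fly | Bacteria |
|---|---|---|---|
| Input | Linker | Heat | UV |
| Goal | Bridges | Synchrony | Countable mutants |
| Probable spoiler | Rings | Uneven recovery | Killing |

The match suggests that you could be underestimating mutability. For rhizobia, that remains to be checked.

In pseudomonads, a negative at 100 J/m² is poor evidence that the mutagenic polymerase Pol V is missing. Weak or absent responses can become about 5- to 60-fold at 5 J/m², and even strains with several Pol V operons can be UV-sensitive. Try 0, 2, 5, 10 and 20 J/m² alongside the original dose, counting survivors immediately. If overexposure is to blame, induction should appear as survival improves. Extend the series downward if the lowest dose still kills heavily.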